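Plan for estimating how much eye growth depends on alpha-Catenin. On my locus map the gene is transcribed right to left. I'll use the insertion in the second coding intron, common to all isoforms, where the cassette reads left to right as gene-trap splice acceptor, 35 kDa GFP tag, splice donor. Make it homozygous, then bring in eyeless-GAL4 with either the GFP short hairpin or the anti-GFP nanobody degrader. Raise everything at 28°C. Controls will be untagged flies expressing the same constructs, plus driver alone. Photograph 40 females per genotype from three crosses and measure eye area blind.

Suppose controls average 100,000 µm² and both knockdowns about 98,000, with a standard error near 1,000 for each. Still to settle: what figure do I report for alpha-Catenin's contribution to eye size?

Your comparison assumes that the experimental flies make GFP-tagged alpha-Catenin while the controls make untagged protein, so the first thing to check is whether the cassette can enter the transcript. The gene runs right to left, but the splice acceptor, tag and donor read left to right. Splice sites work only in the direction of transcription, so the alpha-Catenin pre-mRNA contains their reverse complements and the cassette will be removed with the rest of the intron. Sitting in an intron common to all isoforms does not help, and neither does homozygosity.

Occasional skipping of a correctly oriented exon might leave some protected protein and soften a phenotype. Here, essentially all the protein will be untagged. The hairpin has no GFP sequence to target in the mature mRNA, and the nanobody has no GFP to bind. Their agreement is therefore no reassurance, because both fail for the same reason.

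That leaves the insertion and its genetic background as the differences between your groups. The gap is 2,000 µm², or 2%, with a standard error of about 1,400 µm², giving a rough 95% interval from a 1% increase to a 5% decrease. This is compatible with no effect. Real depletion of a core adherens junction protein would be expected to disrupt the eye severely, and possibly kill the animals.

Don't report any figure for alpha-Catenin's contribution, even as an upper bound, because as mapped this experiment does not deplete it. Confirm the orientation by junction PCR, then obtain an insertion reading right to left in the correct frame, or redo the cassette exchange if the site allows it. Check for junctional GFP and a fusion band about 35 kDa above the native protein, and confirm its loss in eye discs before measuring areas. Alternatively, use a validated hairpin against alpha-Catenin itself.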